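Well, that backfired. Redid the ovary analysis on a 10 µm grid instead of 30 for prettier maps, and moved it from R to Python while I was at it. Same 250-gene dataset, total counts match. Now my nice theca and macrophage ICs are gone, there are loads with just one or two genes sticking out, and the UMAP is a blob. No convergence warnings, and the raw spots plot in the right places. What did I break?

Probably nothing is broken except the bin size. A 10 µm bin holds about a ninth as many transcripts, so with 250 genes, markers rarely occur together and ICA starts picking out individual genes. Larger bins can still recover scattered macrophages because ICA unmixes cells sharing a bin.

Run the Python version at 30 µm, ideally on the exact matrix you used in R, to separate the two changes.

- If theca and macrophages return, it's sparsity. Stay at 30 µm, or compare 10, 20, 30 and 40 with nearly empty bins removed and the component count fixed. Count the genes per component with loadings at least 3 standard deviations from its mean, and stay safely above the width where single-gene components multiply.
- If they don't, compare the normalized matrices. Log normalization isn't equivalent to sctransform, and unclipped residuals or gene scaling can let rare genes dominate. Match the filtering and clipping too.
- If those agree, check the ICA component count and whitening, and that bins are rows for scikit-learn. Compare loadings by absolute correlation, since order and sign are arbitrary.

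You can still have prettier maps. Fit at 30 µm, then score overlapping 30 µm windows stepped every 10 µm, using the same normalization and loadings. Summing each 3 by 3 block of your new grid gives you exactly those windows. Judge success by the gene lists and spatial maps, since even useful binned data can give an unimpressive UMAP.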